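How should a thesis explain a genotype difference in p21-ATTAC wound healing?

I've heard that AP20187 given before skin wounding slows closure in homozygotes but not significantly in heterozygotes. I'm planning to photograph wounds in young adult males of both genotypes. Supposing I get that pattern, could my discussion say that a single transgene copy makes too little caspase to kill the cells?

A significant effect in one group and a nonsignificant effect in another do not show that the groups respond differently. Too little caspase is one possible explanation. Another is that both genotypes respond similarly and, with small groups, only one crosses the significance threshold by chance.

The pattern you describe does occur in young adult males after one 2 mg/kg dose, although labs don't all get the same result. To find out what you can say about your animals, do the following:

1. Run both genotypes together, giving each 2 mg/kg AP20187 or vehicle intraperitoneally 3 hours before wounding. Keep that timing, since a day 3 dose has no significant effect through day 6.
2. Measure closure on days 1–3.
3. Estimate (drug − vehicle in homozygotes) − (drug − vehicle in heterozygotes), with a confidence interval. This is the genotype-by-treatment interaction, and it is the comparison your claim needs.
4. Stain for p21 protein in a separate, full-sized cohort 24 hours after dosing. Count the two skin layers separately, expecting partial dermal loss and perhaps no clear epidermal change.
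5. Make the same direct comparison for depletion.

If homozygotes lose clearly more cells, you could write, "Depletion was greater in homozygotes, possibly reflecting higher caspase expression." Keep the word "possibly," since cell counts don't measure caspase.

If both genotypes show clear, similar depletion, your data don't support failed killing in heterozygotes. Their closure null could be real, or could reflect small groups or surviving p21-positive cells. If neither depletes, examine group size, drug, dose, delivery and assay before discussing biology.

Report the interaction and the counts, and present copy number as a candidate explanation only as far as they allow. For the next chapter, keep heterozygotes if they deplete clearly and comparably, and breed homozygotes if those deplete clearly more.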